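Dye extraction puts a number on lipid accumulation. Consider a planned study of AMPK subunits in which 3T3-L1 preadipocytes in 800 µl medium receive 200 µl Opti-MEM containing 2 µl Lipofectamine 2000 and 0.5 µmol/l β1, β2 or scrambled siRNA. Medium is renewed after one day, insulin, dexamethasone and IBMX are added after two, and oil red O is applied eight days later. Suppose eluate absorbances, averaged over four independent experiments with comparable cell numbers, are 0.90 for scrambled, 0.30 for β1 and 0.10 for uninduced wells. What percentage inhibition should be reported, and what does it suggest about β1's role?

Oil red O stains neutral lipid, but it also clings to plastic and cell material, and the eluting solvent recovers that dye too. Identically processed uninduced wells estimate this background together with basal lipid. Their reading of 0.10 is small, but should be subtracted from both values. Fixation and washing can dislodge fragile adipocytes, although comparable cell numbers argue against losses large enough to explain a threefold difference.

The transfection also does more than deliver siRNA. Lipofectamine stresses membranes, Opti-MEM dilutes the serum, and residual cationic lipid could take up dye. However, the scrambled wells share all of these exposures and still differentiate well, and the medium is renewed nine days before staining. Insulin, dexamethasone, IBMX and their solvents affect metabolism broadly, but are likewise matched.

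The siRNA sequence is the unmatched ingredient. At a final 100 nmol/l, off-target silencing is possible, though it would have to account for most of a large effect to overturn the interpretation, and nothing given points to that. Confirmed knockdown and a second β1 sequence would secure the attribution.

The induced signal is therefore 0.90 − 0.10 = 0.80 for scrambled and 0.30 − 0.10 = 0.20 for β1 siRNA. The figure to report is 75% inhibition of induced lipid accumulation, whereas the uncorrected readings would give 67%. This suggests that β1 is needed for normal adipogenic lipid accumulation. Whether that role is specific to β1 depends on the β2 result, and adipocyte markers would distinguish impaired differentiation from impaired lipid storage.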